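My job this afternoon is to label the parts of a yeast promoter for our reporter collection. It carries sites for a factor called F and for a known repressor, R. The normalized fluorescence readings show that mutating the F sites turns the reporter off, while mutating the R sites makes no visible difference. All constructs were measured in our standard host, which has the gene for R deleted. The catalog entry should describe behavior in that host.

A quick activator label would be wrong if F merely kept R from silencing the promoter. With both proteins in the cell, I'd mutate both sets of sites and look for restored fluorescence before deciding. Our host makes no R, however, so released repression by R cannot explain the dark reporter. I'll go ahead with the ordinary comparison of each mutant against the intact promoter. The F sites go in as required and presumably activating, with other repressors untested, and the R sites as having no detectable effect in this strain.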